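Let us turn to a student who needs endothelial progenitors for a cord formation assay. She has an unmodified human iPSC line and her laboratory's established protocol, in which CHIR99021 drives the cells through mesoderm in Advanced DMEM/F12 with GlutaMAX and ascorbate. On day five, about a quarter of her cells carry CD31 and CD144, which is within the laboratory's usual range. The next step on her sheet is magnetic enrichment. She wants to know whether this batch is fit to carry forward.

A hasty verdict would call this batch a failure and blame the medium. You can see where that idea comes from. When doxycycline-induced ETV2 alone converts pluripotent cells, Advanced DMEM/F12 is a poor choice, leaving only about a third of them double-positive. It contains insulin, which lowers purity in that setting. There, you seed to near confluence and induce in plain, insulin-free DMEM/F12, expecting over 95% in three days with no net growth.

But look at what drives her cells. Her line is unmodified, so there is no ETV2 transgene to switch on. A small molecule takes the cells through mesoderm, and her medium and seeding density were chosen for that route. A mixed population is its normal product, which is why the protocol includes enrichment. We have no grounds for carrying the ETV2 ranking of media over to her culture.

So she should keep her medium and proceed. She enriches the cells as planned, checks CD31 and CD144 in the recovered fraction, and replates them for her assay.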